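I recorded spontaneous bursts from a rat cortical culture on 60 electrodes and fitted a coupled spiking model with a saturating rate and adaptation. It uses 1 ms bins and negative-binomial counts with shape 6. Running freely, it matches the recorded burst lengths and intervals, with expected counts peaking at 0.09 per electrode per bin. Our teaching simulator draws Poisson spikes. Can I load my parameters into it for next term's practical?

Your peak mean count, 0.09, is far below your shape parameter, 6. The variance relative to Poisson is 1 + mean/shape, so it never exceeds 1.015. Changing samplers matters when burst means approach or exceed the shape. Extra runs of empty bins then seem to help end bursts, and removing them can leave bursts frequent but prolonged. Your two samplers give almost identical counts, including zeros, even at the peak. Load the parameters unchanged, keep the 1 ms bins, and make the routine check of burst lengths and intervals in a free run.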